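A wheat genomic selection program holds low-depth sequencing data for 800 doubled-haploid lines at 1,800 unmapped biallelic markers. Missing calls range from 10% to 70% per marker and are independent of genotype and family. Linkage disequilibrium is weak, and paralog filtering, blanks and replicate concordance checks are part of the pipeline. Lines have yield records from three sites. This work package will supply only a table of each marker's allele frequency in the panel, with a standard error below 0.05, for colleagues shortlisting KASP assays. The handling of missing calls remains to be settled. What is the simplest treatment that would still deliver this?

The deliverable is one proportion per marker, so the treatment of missing calls depends on whether the lines actually scored are numerous and representative enough. Missingness is independent of genotype and family, which makes the called lines effectively a random sample of the panel. Allele-specific dropout, such as that caused by a polymorphic restriction site, would bias the estimate, but the stated independence excludes it.

Sample size needs to be counted correctly. A doubled haploid carries two copies of a single gamete, so each line contributes one independent allele. At the worst marker, 70% missingness leaves 240 lines. At the least favorable frequency of 0.5, the standard error is the square root of 0.25 divided by 240, or about 0.032. Relatedness among lines does not undermine this, because the target is the frequency in these same 800 lines. Allowing for that finite panel would lower the figure to about 0.027.

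Shallow sequencing ordinarily causes heterozygotes to be called as homozygotes, but these lines should have essentially none, and one correct read identifies the genotype. Wheat's related subgenomes are a more serious consideration, since reads from homoeologous loci can collapse into one apparent marker. Paralog filtering already addresses that, while blanks and replicate concordance cover contamination and calling error. Nothing stated suggests a residue large enough to disturb a shortlist.

Imputation could help only by borrowing information from other markers or relatives. With unmapped markers and weak linkage disequilibrium, there is little to borrow, and the precision target is already met. Filling gaps with the marker mean would return the same frequency while inviting a falsely small standard error. The yield records have no bearing on this calculation.

Missing calls will therefore be left missing. Each frequency will be calculated among the called lines and tabulated with their number and the binomial standard error based on that number. Under the stated conditions, it is virtually certain that all 1,800 markers will meet the requirement.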